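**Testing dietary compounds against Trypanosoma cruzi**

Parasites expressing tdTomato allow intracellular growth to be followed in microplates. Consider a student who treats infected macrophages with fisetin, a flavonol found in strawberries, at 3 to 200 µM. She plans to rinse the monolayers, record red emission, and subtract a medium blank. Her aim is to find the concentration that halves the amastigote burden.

This measurement calls for direct counts. At tens of micromolar, flavonol aglycones can give macrophage cultures a red background that resists rinsing and blank subtraction, making inhibition look weaker than it is.

Stain parallel cultures with Giemsa and examine 200–500 macrophages in each. Multiply the percentage infected by the mean amastigotes per infected cell, express this as percent reduction from vehicle, and fit the IC50.

Interference thresholds are poorly established. Reserve fluorescence for concentrations at which treated, washed, uninfected macrophages read like vehicle controls and infected wells do not brighten with dose.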